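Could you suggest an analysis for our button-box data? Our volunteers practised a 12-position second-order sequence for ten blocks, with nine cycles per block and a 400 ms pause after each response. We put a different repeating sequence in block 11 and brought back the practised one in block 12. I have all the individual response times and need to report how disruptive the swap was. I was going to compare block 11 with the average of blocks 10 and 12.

People start adapting to a new sequence within two or three cycles and readjust similarly afterwards, so your contrast probably dilutes the slowing and inflates the baseline. Plot median correct times cycle by cycle. Measure initial cost as trials 3–26 of block 11 minus block 10's final cycles, or its matching early trials if breaks affect speed. Measure adaptation as block 11's early-to-late drop minus block 10's, using equal windows. Score block 12 separately as recovery. These windows are provisional, so check the curve and report your original contrast alongside.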